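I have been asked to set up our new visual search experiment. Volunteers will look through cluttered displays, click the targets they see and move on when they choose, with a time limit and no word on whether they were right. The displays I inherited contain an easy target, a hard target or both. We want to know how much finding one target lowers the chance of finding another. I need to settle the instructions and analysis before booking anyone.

This is a subsequent search miss (SSM) estimate, and its baseline is single-target accuracy. That makes the instruction screen my most important decision. If I promise one or two targets, someone who has found nothing knows to keep looking, while someone who has found one can stop. Lone hard targets get found more often, finding both hardly changes, and the estimate swells, possibly severalfold. I can't count on practice to even things out, since an unnoticed miss looks just like an empty display.

First, I'll write: "A display may hold zero, one or two targets. Click any you see, then press Done." Nothing else in the briefing will promise a target, and Done must work without a target click. I'll add some empty displays so that nobody is misled.

Second, I'll make two single-target versions of every dual-target display, swapping one target or the other for a distractor, and put the versions in different blocks.

Third, for each person I'll calculate SSM = P(hit easy alone) × P(hit hard alone) − P(hit both on dual-target trials). The product is what independent detection predicts.

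Fourth, I'll pilot and compare total search time on single-target hits and misses, entering timeouts at the limit. Similar times suggest that people will leave empty-handed. Much longer misses, mostly timeouts, along with extra false clicks, would send me back to the wording and interface.

Fifth, I'll report the instructions verbatim and give single-target and dual-target accuracy separately. If groups differ, I'll check which component moved, because a higher baseline alone doesn't show worse second-target detection.

Were we modelling a job that guarantees a target, I'd keep the guarantee and confine my conclusions to it. Feedback on every trial or near-perfect baselines should make wording matter less. The evidence on size is thin and doesn't cover untimed search or statements about how common targets are. No wording is free of expectations, so the pilot stays.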